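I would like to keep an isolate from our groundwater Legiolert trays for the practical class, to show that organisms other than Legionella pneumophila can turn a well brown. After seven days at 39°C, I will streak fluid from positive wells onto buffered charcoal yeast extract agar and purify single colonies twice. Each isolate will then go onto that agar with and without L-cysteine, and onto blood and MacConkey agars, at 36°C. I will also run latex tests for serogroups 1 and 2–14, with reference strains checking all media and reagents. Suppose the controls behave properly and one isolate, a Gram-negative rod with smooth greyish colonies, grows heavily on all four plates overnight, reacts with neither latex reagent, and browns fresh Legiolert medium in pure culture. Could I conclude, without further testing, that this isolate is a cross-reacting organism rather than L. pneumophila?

The weight here falls on how the isolate grows. Legionella pneumophila needs supplied cysteine, does not grow on ordinary blood or MacConkey agar, and usually takes about three days to form colonies even on its preferred medium. Your organism departs from that on every count, and the reference strains show that the plates were made correctly.

Could cysteine carried over on the loop let a Legionella grow where it should not? A trace can support a faint film where the streak begins, but it could not feed heavy growth across a plate, and it would not make a slow organism flourish overnight on MacConkey agar. The latex results would be weaker evidence alone, since an unusual strain can escape both reagents, but here they only need to agree with the plates.

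That leaves the question of whether this organism causes the browning. A few Legionella cells hidden in the culture could multiply over a week in fresh Legiolert medium and produce the colour themselves. To get there, however, they would have had to accompany a much faster grower through two rounds of single-colony purification, falling further behind each time. With well-separated colonies, that is a remote possibility. Nor can iron or humic material from the groundwater explain the colour, because you have reproduced it in fresh medium long after leaving the water behind.

The original well is a separate matter. It could have held L. pneumophila too, overgrown when you first streaked it, so this isolate cannot prove that the well was a false positive. Your lesson only requires that another organism can turn the medium brown, and you can show that without knowing its species.

So yes, with those results you could conclude with high confidence that this is a cross-reacting organism, and no further testing is needed. Keep it for the class, labelled as an unidentified Gram-negative rod, and handle it at containment level 2, since water organisms that grow like this include opportunistic pathogens.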